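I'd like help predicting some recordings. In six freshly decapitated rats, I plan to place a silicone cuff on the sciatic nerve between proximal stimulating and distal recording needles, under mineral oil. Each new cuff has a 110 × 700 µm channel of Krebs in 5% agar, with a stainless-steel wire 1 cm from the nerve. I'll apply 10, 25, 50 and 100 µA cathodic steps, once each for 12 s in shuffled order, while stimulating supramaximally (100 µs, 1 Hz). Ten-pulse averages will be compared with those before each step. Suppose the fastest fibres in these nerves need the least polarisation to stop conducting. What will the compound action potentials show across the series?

The compound action potentials should shrink as current increases, losing their earliest components first. The lowest step may do little. Once block begins, the large, fast peak will fall, leaving a smaller response with a later onset, carried by slower fibres. Higher steps should remove those too, although the design alone can't tell you whether 100 µA will give complete block. Responses should largely recover between steps, given time.

Sustained cathodic current depolarises axons under the channel and inactivates their sodium channels. Supramaximal stimulation keeps the incoming volley constant, so the fibres easiest to block drop out first, and the fastest also contribute most to the amplitude.

Electrolysis at the steel wire will generate alkali, which could suppress conduction if it reached the nerve. However, in 12 seconds hydroxide diffuses only a few tenths of a millimetre, and the field at 100 µA moves it roughly 2 mm. Even the whole series should leave it short of crossing 1 cm of fresh, buffered gel, so the changes should reflect polarisation.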